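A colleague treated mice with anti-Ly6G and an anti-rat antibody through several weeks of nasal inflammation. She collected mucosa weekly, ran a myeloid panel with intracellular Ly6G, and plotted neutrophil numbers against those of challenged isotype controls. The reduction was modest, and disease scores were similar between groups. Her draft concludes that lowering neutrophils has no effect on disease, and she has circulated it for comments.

The conclusion is premature because the plot does not show which neutrophils were lowered. Nasal tissue holds both Siglec-F+ and Siglec-F− neutrophils, and long courses of these antibodies can reduce the first consistently while the second fluctuates. Her modest decline could mean either a small loss of both or near elimination of one.

She should reopen the live, single, extravascular CD11b+ Ly6G+ gate, make sure no earlier step discarded Siglec-F+ or CD11c+ events, and divide it by Siglec-F against a fluorescence-minus-one control. If the panel lacked that marker, new staining is needed. In control animals, higher CXCR2, CD11c and CD49d with lower CD62L would support the positive subset's identity.

The essential revision is a table covering both subsets at every harvest. It should list percentages, cell numbers and 100 × (1 − mean treated number / mean concurrent control number), with confidence intervals.

Unequal depletion is not well established and does not appear in every lab, so that table must decide whether it occurred here. Similar disease scores cannot dismiss a population that remained in the tissue.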